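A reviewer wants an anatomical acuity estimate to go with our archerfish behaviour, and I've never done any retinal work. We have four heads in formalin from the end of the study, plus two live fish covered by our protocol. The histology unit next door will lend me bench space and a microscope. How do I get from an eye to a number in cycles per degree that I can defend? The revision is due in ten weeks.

Estimate acuity from peak ganglion cell density in Nissl-stained whole-mounts, combined with focal length from lens size. Ten weeks is enough. Practise on one formalin head, and save the live fish until the method works.

1. Record body length, mark the dorsal side of the eye, and remove the cornea and lens. Measure lens diameter with calipers.
2. Free the retina in PBS, make four or five radial cuts, and brush off the vitreous and pigment epithelium without scraping the cell layer. Recheck the centre and horizontal meridian, where vitreous can cling and weaken staining. Bleach stubborn pigment in 3% hydrogen peroxide in PBS, overnight if necessary.
3. Mount it ganglion cell side up on a gelatinised slide and dry overnight. Stain in 0.1% cresyl violet for about 2 to 5 minutes, dehydrate, clear and coverslip. Photograph before and after to measure shrinkage. Check that staining is even, since faint patches hide cells even when peripheral counts look normal. If they overlap the likely peak, prepare another retina.
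4. Count about 100 to 200 sites on a regular grid under oil immersion, using a 50 by 50 µm frame, or smaller where crowded. Sample more finely around the peak, expected in ventrotemporal retina, and focus through the whole layer. Exclude elongated, dark glial nuclei.
5. Take focal length as 2.55 times lens radius (Matthiessen's ratio). Millimetres per degree equals focal length times π/180.
6. For peak density D in cells/mm², acuity is millimetres per degree times the square root of 2D/√3, all divided by two. For example, a 1.5 mm lens radius and 50,000 cells/mm² give about 8 cycles per degree.

Treat each fish as one replicate, and report the mean and range. Provided the peak is well stained, this is an upper limit, because your counts include displaced amacrine cells. Compare it with Temple and colleagues' published archerfish estimates. If it falls below your behavioural acuity, suspect undercounting and reinspect the staining.

If the stored retinas are too brittle, use the live fish, dark-adapted for an hour or two before euthanasia so that the pigment separates more easily. Measure their lenses fresh and fix the eyecups in 4% PFA for a few hours. Failing that, ask the histology unit for tangential sections through the peak region and use cone spacing.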